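A fertile maize plant lacking a candidate mutation seems to prove that the mutation is not what restores fertility in its family. The inference is unsafe. New restorers arise at other genes, and crosses favour them because only restored pollen works. Demanding a perfect match can therefore eliminate the true gene.

A brown-tinged colony on RAPID'P. aeruginosa agar seems equally easy to dismiss, since Pseudomonas aeruginosa is supposed to be blue-green. From wastewater, however, most true colonies are brownish. Both criteria mistake a familiar trait for a necessary one, and both are repaired by admitting near misses and testing them further.

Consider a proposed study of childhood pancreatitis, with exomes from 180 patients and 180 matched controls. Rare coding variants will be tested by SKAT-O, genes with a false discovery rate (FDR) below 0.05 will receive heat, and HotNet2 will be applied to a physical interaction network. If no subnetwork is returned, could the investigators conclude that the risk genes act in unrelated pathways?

This design treats significance as a necessary trait of a causal gene. In 360 subjects, most causal genes will lack it, just as the true colonies lack the approved colour and the true mutation lacks a perfect record. Connectivity could supply the further test, but unheated genes gain too little by diffusion to take it. A real module could thus appear as a few isolated hits, and with fewer than 20 inputs the program may not run. An empty result would not establish unrelated pathways.

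Near misses must be admitted sparingly, however, because HotNet2 is an imperfect filter that also passes well-connected null genes. With 50 or 100 inputs, false genes can outnumber true ones in its output, and a local FDR inflection gives no stable stopping point. The working rule, which rests on simulations, is to keep network genes with q < 0.5 and, in the usual event that fewer than 20 qualify, the top 20 regardless of significance. The investigators should heat these at −log p, set the others to zero, and report which genes persist across all four edge thresholds.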